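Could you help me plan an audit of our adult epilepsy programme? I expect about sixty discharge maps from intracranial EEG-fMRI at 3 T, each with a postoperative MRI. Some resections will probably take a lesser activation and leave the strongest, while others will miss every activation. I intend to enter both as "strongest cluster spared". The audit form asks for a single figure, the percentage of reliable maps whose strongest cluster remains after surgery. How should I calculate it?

Your single category is right for this. Merging those two kinds of map causes trouble when it is used to predict surgical failure, because outcomes tend to be poor when no cluster is removed but are often good when a weaker one is. Your form asks only how often the strongest cluster remains. It remains in both kinds, however the patients fare.

1. Make one map per discharge type, and threshold its positive responses at z > 3.1 with cluster P < 0.01.

2. Record the peaks of the strongest and second strongest clusters as z1 and z2. Count a map as reliable if 0.0813·z1 + 0.6135·(z1 − z2) > 1, which is the medium-confidence criterion. Expect around thirty of your sixty to pass.

3. Coregister each postoperative MRI with its maps, inspect the alignment, and outline the cavity.

4. Mark the strongest cluster as removed when its peak lies inside the cavity. Mark it as partly removed when the peak lies outside but within 2 cm and the cluster overlaps the cavity. Keep both out of the spared count, and state that convention.

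5. Mark maps whose strongest cluster was left as spared, whether or not a lesser cluster was taken.

6. Divide the spared count by the number of reliable maps and multiply by 100. Note the numerator, the denominator, the number excluded and the number of patients, since one person can supply several maps.

A later attempt to predict outcomes would need the two kinds checked separately against your own follow-up, because results on that question vary between labs. For this audit, add them together and submit the one percentage.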